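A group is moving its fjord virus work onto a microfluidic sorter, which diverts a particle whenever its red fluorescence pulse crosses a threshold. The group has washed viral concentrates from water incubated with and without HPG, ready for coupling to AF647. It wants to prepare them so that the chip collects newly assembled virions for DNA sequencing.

Suppose a virion carries N accessible HPG residues. With dye in excess at concentration c, a simple model gives its signal as

S = qN[1 − exp(−kct)],

where q is brightness per dye, t is time and k depends on available Cu(I). Sorting requires S to exceed the spread of the background.

Cells have large N, so partial reaction suffices. Virions have tiny N, so a routine 30 minutes may fall short. Raising c probably raises nonspecific binding too. Therefore lower c, extend t, and sustain k by excluding oxygen, which should also spare DNA.

In practice, bubble all solutions with argon. React in about 250 µL of fresh 0.1 µM AF647-picolyl-azide, 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM sodium ascorbate and 25 mm aminoguanidine for six hours, sealed with little headspace, dark and at room temperature. Wash, counterstain with SYBR Gold, chill and sort within 12 hours, thresholding on the equally treated no-HPG sample.

The model does not establish the best duration. Check on your chip by comparing control separation against a 30-minute aliquot.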